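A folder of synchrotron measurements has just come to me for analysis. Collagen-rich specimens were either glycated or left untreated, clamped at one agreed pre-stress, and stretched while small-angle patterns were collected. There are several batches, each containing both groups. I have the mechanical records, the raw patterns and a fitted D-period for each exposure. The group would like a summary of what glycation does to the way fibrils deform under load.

Each D value comes from the positions of reflections produced by the fibrils' repeating structure. The instrument thus gives me a length, which only becomes a strain when I choose a reference. My habit would be to use each specimen's period at pre-stress, D₀, but these specimens were glycated before that was measured.

Methylglyoxal can shrink D₀ by 1–2 nm, and native tendon only gains a little over 2 nm on its way to yield. Two fibrils could finish at an identical period while one showed nearly twice the strain. Those sizes rest on limited work at doses far above physiological levels, so I need to measure the shift here.

My first task, then, is to compare D₀ between groups and set the difference against the controls' extension to yield. If it is trivial, I can keep (D − D₀)/D₀.

If it isn't, could I simply subtract D₀ without dividing? No, the offset lives in the subtraction. Using the control baseline for everyone is no better, because taut treated fibrils could appear compressed. I'll plot every specimen's stress against absolute D.

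I'll mark tissue yield with a 0.2% strain offset and inspect the peaks there, fitting two Gaussians if loaded and relaxing populations have separated. Then I'll work out the treated-minus-control differences in Δextension = ΔD_yield − ΔD₀, each with a confidence interval. I can write that glycated fibrils reach a longer period only if ΔD_yield says so.

For stiffness I want the maximum slope of smoothed fibril stress against D, in MPa/nm. Tissue stress over fibril area fraction gives fibril stress, provided the matrix carries almost nothing. Batch goes into all the comparisons.

My summary will lead with starting period, yield period and stiffness. Percentage strain will follow as extension from the mounted state, with a note that matching periods need not mean matching molecular strains.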